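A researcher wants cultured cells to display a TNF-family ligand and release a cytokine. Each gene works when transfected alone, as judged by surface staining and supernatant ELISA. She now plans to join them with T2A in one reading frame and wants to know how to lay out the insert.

Start from how the proteins are made. The ligand is type II, so its N-terminus must stay cytosolic. A ribosome that has just translated a secreted protein may remain engaged with the translocon, disturbing that insertion. This mechanism is unproven, but a ligand placed second can nearly vanish from the surface while secretion looks normal. That risk outweighs leaving a 2A remnant on its receptor-binding end. Therefore, default to ligand, then T2A, then cytokine with its own signal peptide. Evidence across pairs is thin, so build both orders and stain intact cells.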